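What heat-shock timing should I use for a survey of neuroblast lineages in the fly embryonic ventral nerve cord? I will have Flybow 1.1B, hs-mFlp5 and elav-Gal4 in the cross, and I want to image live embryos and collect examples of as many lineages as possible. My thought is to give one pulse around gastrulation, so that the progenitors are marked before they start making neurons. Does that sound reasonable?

Keep that pulse, but shock a separate batch at stage 11 too. An early shock alone gives too few clones from six late-delaminating neuroblasts, about a fifth of the lineages: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. The later batch supplies them.

Make a one-hour egg collection for each batch. Counting from the end of collection, age one for 2.5 hours at 25°C (stages 5–8) and the other for 6 hours (stage 11). Give each a single 28-minute shock on sealed plates in a 37°C water bath. One workable holding schedule is 16–18 hours at 14.5°C plus 5.5 hours at 25°C for the early batch, and 20 hours plus 2 hours at those temperatures for the late one. Image at stages 16–17.

Don't assume that early heat marks whole lineages. With either timing, clones from early neuroblasts usually lack their first-born cells. Recombination probably waits until after delamination, though that is unproven. Identify the partial clones against DiI reference lineages, and schedule both batches from your first session.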